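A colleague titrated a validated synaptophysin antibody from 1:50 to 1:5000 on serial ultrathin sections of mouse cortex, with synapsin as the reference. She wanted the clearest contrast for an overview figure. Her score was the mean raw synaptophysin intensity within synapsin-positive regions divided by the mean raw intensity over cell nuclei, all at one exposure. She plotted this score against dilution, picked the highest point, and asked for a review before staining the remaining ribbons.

When a validated antibody is diluted and its puncta are detected with image normalization and size filtering, synaptic and nonsynaptic puncta tend to drop out together. The fraction at synapses can then hold steady over a hundredfold range while detected synapse density falls severalfold. The evidence is limited, but in that kind of analysis it is a reason to choose the dilution by density.

Her score, however, is a ratio of raw intensities. No synaptophysin puncta are detected or counted, and nothing is rescaled. Autofluorescence and camera offset remain in both measurements however little antibody she applies. As specific staining fades, the ratio must approach the value for unstained tissue, usually near one. Excess antibody can also lower it by adding nonspecific signal after the specific sites fill. Her score therefore does register overdilution, and it measures the contrast she wants. Picking its maximum is appropriate.

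She can finish in the ordinary way:

1. Confirm that illumination, gain and secondary antibody concentration were the same throughout, and that the measured pixels are not saturated.
2. Define synaptic regions from the synapsin channel alone, and select nuclear regions by the same rule on every ribbon.
3. Divide mean synaptophysin intensity in the synaptic regions by mean intensity in the nuclear regions, using several fields per dilution.
4. Calculate the same ratio on a section stained without the synaptophysin primary to establish the baseline.
5. Plot the average ratio and its spread against dilution, and take the highest point, provided it is clearly above baseline. If neighboring points are indistinguishable, the more dilute one saves antibody.
6. Inspect that stain for crisp puncta that recur on adjacent sections, and then stain the remaining ribbons under the same conditions.

Her way of choosing the dilution needs no change.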